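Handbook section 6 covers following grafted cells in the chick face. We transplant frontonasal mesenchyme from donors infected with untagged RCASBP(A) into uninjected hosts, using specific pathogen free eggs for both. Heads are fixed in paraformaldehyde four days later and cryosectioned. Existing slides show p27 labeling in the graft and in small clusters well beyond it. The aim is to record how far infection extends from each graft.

Such clusters can arise from the vector or from inherited proviruses, which nearly all chickens carry. These commonly make Gag (p19 and p27) in clone-like patches despite flock certification. Expression differs among flockmates, so blank ungrafted embryos cannot clear a host.

1. **Confirm the vector's envelope subgroup.** Ours is A and the endogenous loci are E, so gp85 separates them. This would fail for an E vector.
2. **Stain for that envelope.** This step matters most. Apply chicken anti-subgroup A serum overnight at 4°C, starting at 1:5000, then fluorescent anti-chicken IgY.
3. **Titrate on infected and uninjected tissue.** Support for this serum is limited and unpublished. Uninjected Gag-positive sections are the best test and should stay blank. Include a secondary-only slide, because embryos contain IgY.
4. **Without suitable serum, hybridize in situ to subgroup-specific gp85 regions.** Shared regions could detect endogenous transcripts. Future constructs can carry a tag or reporter, with the insert below about 2.5 kb.
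5. **Score infection from envelope, tag or reporter.** Adding p19 cannot help, since it accompanies p27. Nor can a blank opposite side, since patches are local, or genomic p27 PCR, which is nearly always positive. Check transgene expression separately, because envelope does not prove it.
6. **Screen the egg supply.** Stain about every fifth section of uninjected tissue for Gag. At prevalence p, n embryos miss it with probability (1−p)^n, or about 4% for eight at one-third prevalence. Repeat periodically, as flocks turn over every 30–40 weeks. Evidence covers only White Leghorn heads, so check other material yourself.
7. **Test for released particles.** Run RT-PCR on centrifuged, DNase-treated amniotic fluid, with infected and no-reverse-transcriptase controls. A negative result leaves tissue Gag possible, because it can be made without virus release.

Reserve Gag mapping for the rare lines lacking these loci.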